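An immunologist who grows bacteria from a crushed lymph node tends to assume that they had entered its immune tissue. But the dissected organ includes a capsule and vessels, where bacteria also lodge. Stained sections are needed to tell where they were.

Someone counting reporter-positive cells from an epithelial culture can be fooled too. Cells perched above the layer are tallied as part of it, exaggerating delivery until confocal side views separate them. Both totals cover more territory than their labels claim.

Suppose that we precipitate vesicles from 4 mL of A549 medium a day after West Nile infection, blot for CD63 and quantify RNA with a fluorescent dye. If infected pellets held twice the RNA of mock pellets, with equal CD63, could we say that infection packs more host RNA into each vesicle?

An assay of the whole sample is being used to describe one compartment, which then inherits the signal of everything around it.

- The pellet matches the crushed node or whole culture.
- Vesicles match the immune tissue or epithelial layer.
- Coprecipitated virions match the capsule or perched cells.

The dye counts viral genomes, while CD63 says nothing about their abundance, so loading would be overestimated.

Instead of imaging the intruder, remove its RNA. Flavivirus particles succumb to heat that vesicles can withstand. Put RNase A into clarified infected and mock media at 1 U/mL, warm to 56°C for an hour, spin at 3,000 × g for 15 minutes and precipitate the supernatants. Without RNase, infectivity disappears but some viral RNA stays. Confirm intact vesicles and undetectable viral RNA by RT-PCR, then compare yields again.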